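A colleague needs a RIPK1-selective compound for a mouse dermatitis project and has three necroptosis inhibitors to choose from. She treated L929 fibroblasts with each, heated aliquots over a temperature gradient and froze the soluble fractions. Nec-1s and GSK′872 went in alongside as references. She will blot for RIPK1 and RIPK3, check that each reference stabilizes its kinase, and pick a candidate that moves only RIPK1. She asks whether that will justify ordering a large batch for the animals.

Pairing each kinase with a reference in a cellular thermal shift assay (CETSA) is the usual approach, but it fails for RIPK3. Although GSK′872 binds and inhibits the purified kinase, she should expect its endogenous RIPK3 curve to overlap with vehicle, even at 20 µM. A dual inhibitor could therefore pass her selection rule. The order should wait for the following work.

First, she should obtain recombinant mouse RIPK1 and RIPK3 kinase domains. Each 25 µl reaction takes about 6–12 µg protein with SYPRO Orange. She should titrate candidates threefold down from 30 µM, include vehicle, and use 30 µM GSK′872 as the RIPK3 control. The plate is heated from 25 to 80 °C at 1 °C per minute.

Next, she should cut each trace after its peak, fit a Boltzmann sigmoid for the melting temperature, Tm, and subtract the vehicle value. Fitting ΔTm = ΔTmax × C/(K + C), with C as concentration, gives an apparent affinity K that may exceed the enzymatic IC50 more than tenfold.

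She should then confirm by ADP detection, starting with 10 nM RIPK3 or 200 nM RIPK1 and 10 µM ATP for four hours. Complete RIPK3 inhibition is defined by 1 µM GSK′872. A candidate probably spares the RIPK3 kinase domain if it neither shifts nor inhibits it while GSK′872 does both.

CETSA remains useful for showing RIPK1 engagement, provided Nec-1s responds. Suitable conditions are 20 µM compound for one hour, followed by three minutes at 44–52 °C. Any reproducible RIPK3 shift deserves follow-up, since other ligands may behave differently. The missing GSK′872 shift is unexplained and rests on limited western blot evidence, which her frozen samples let her check. Her purchase, however, should rest on cellular RIPK1 engagement together with controlled negatives on purified RIPK3.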